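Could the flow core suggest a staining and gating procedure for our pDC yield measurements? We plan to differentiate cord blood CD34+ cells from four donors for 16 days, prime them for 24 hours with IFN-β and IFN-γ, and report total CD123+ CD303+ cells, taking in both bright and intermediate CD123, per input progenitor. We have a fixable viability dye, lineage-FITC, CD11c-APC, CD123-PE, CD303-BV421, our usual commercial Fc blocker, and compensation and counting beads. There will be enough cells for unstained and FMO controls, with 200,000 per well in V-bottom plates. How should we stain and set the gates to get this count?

Including CD123-intermediate cells puts much of the burden on CD303, because myeloid cells in these cultures can also carry moderate CD123. Picture a generous double-positive population after priming. It could be pDCs, but IFN-γ also induces CD64, the high-affinity Fc receptor, which binds mouse IgG2a well. The common CD303 clone 201A has that isotype, and commercial blockers vary in how completely they cover CD64. Antibody captured this way would inflate your yield in all four donors, and the FMO would look clean because it lacks the offending antibody. Lineage and CD11c exclusion will remove mature myeloid cells, but may miss immature ones.

Now picture very few double positives. Differentiation might have failed, or activation might have lowered CD303 on real pDCs, so the result should be described as marker-positive yield after priming. Death will show in the viability stain, while compensation and FMOs cover spillover. Fc binding is the main risk your controls leave open.

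I would therefore supplement your blocker with purified human IgG at about 1 mg/ml. On the first donor, also run primed wells with a matched BV421 isotype replacing CD303, with and without that IgG. If the supplemented well leaves the pDC gate essentially empty, proceed with both CD123 populations. If events persist, increase the block until they clear before counting the intermediate cells as pDCs.

For staining, record the harvest volume and the fraction placed in each well. Wash in PBS, apply viability dye for 20 minutes, wash, and block for 15 minutes. Add the antibodies without removing the block, incubate for 30 minutes at 4°C in the dark, wash twice, and add counting beads just before acquisition.

Gate cells by scatter, then singlets, live cells, and lineage-negative, CD11c-negative events. Set the CD123 and CD303 boundaries from primed FMOs, taking in bright and intermediate CD123. Multiply the ratio of gated cells to acquired beads by the number of beads added, divide by the fraction of the culture stained, and divide again by the input CD34+ count.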